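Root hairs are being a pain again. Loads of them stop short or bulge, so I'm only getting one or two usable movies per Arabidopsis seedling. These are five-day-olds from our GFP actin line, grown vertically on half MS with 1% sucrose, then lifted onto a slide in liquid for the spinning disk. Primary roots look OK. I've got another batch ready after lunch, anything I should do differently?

The transfer is the likeliest culprit, since growing hairs stall or bulge after touching, drying or osmotic shock. This afternoon, cut out an agar block carrying the seedling and lay it gently, root side down, in a coverslip-bottomed dish. Keep it humid, allow 30 to 60 minutes of recovery, and pick young hairs that are visibly elongating.

If you need slides, use spacers about 0.2 mm thick and room temperature half MS with 1% sucrose, matched to the plate's pH.

Check growth in brightfield first. If hairs only stop once the laser is on, reduce power and take fewer planes. If they already bulge on the plate, suspect the reporter and compare with wild type.

For future batches, grow roots along the coverslip under agar so there's no transfer.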